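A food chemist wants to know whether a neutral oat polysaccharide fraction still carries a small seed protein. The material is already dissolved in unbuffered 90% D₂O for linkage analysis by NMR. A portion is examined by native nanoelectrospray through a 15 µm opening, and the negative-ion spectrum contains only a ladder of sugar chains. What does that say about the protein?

Detection depends on peak height. Each sodium replacing deuterium moves an ion about 21/z, so a population shared evenly among N adduct forms stands only 1/N as tall. D₂O appears to promote such splitting in protein anions while sparing neutral polysaccharides. The ladder therefore cannot establish purity.

Isotope broadening affects both polarities, which supplies a control. Using matched, replicated aliquots, calculate L = (S/N in H₂O)/(S/N in D₂O) for the strongest protein peak, where S/N is signal-to-noise. A much larger L in negative mode, with more adducts, indicates suppression, although the mechanism remains unsettled. Reducing adduction with 1 µm emitters, ammonium acetate or in-source activation should restore some height.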